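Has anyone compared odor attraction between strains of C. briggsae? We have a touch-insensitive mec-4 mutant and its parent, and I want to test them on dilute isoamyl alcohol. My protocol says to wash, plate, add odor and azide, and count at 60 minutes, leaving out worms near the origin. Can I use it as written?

Let both strains disperse before you add any odor. In C. elegans, washed mec-4 mutants bunch up for roughly 15 minutes while the odorant dissipates, and leaving out the origin does not undo that handicap. I cannot vouch for the timing in C. briggsae, so watch yours after washing and give both strains whatever wait the slower needs.

Then apply odorant and solvent, with azide on both spots 5 minutes later. Count at a fixed time beyond 2 hours, dividing the odor-minus-solvent difference in trapped worms by the total trapped at the two spots.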